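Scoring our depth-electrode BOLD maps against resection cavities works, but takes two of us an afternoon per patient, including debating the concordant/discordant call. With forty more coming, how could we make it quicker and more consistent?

I'd replace the debate with a written rule and script the measurements, leaving people to check the images. Aim for 20 to 30 minutes of hands-on time per patient.

1. Fix the rule first. For example, take the highest positive peak for the dominant spike type, at z > 3.1 with cluster correction. Call it concordant if it is inside the cavity, discordant if no significant cluster was resected, and otherwise indeterminate. Electrode artefact may fragment or weaken the important activation, so patients can do well when only a weaker cluster is removed. Decide now how to handle negative responses, empty maps, maps without a dominant peak and peaks near electrode dropout. Your past arguments are the best list of cases to cover.
2. Batch the registrations overnight. Bring the functionals and postoperative T1 into preoperative T1 space with ANTs or FSL. Start with rigid registration, adding a nonlinear step with the cavity masked out when tissue has shifted noticeably.
3. Segment cavities semi-automatically. ITK-SNAP's region-growing tools plus manual tidying are much quicker than tracing slices. Keep the BOLD map hidden, and watch for leaks into the ventricles.
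4. Have the script output the peak-to-cavity distance, the fraction of each significant cluster resected, the provisional call and an overlay in three planes. Saving the distance lets you try other margins without rescoring.
5. Let one person, blind to outcome, check each overlay. Bring in the second only for poor registrations or peaks within about 3 mm of the cavity edge, and settle those in one weekly sitting with a third colleague as tiebreaker.
6. Independently double-score a random ten patients, and report agreement and kappa.

Before starting the forty, try this on about ten you've already scored, including some contentious ones. Disagreements will show whether the rule or the registration needs work. Then freeze it and rerun all the earlier patients so the whole series is comparable. The indeterminate group may not behave the same at every centre, so tabulate its outcomes separately and check whether the calls survive other thresholds.

If drawing remains the bottleneck, try an automatic cavity segmenter such as RESSEG, still checking every mask. For small ablations or badly collapsed cavities, manual drawing is usually safer.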